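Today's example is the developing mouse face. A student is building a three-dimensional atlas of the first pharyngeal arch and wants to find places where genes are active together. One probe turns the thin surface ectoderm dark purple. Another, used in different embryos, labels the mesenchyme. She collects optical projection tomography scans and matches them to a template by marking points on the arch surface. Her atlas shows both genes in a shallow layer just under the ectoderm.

Such layers can arise when stain blots out the autofluorescence of the epithelium being used for alignment. Although you might predict an outward shift and a gap, the surface signal gets mapped inward, among its neighbours.

She should switch that probe to peroxidase and fluorescent tyramide detection, then realign using the visible surface. Support for this remedy is limited, so she should test it on markers known to lie in separate, touching tissues. Some mixing will probably persist. Before claiming coexpression, she needs both probes in one embryo, examined in sections.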